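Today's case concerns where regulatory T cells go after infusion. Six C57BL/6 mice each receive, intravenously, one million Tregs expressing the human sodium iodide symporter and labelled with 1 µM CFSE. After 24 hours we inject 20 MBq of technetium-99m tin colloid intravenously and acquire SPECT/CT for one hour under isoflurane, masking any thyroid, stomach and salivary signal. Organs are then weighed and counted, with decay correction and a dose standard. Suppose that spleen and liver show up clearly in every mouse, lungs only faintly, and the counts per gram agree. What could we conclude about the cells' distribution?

I first need to ask whether this tracer can see the reporter. The sodium iodide symporter transports small anions such as iodide and pertechnetate. In tin colloid, the technetium is reduced and bound in particles, which the symporter cannot transport. Kupffer cells and splenic macrophages clear those particles from blood within minutes, so I would expect a bright liver and spleen, with faint lungs, in a mouse given no Tregs at all.

Could free pertechnetate in the preparation still reveal the cells? It is usually a few percent at most, and the share captured by a million Tregs would be swamped by an organ uptake amounting to most of the dose. Agreement with gamma counting does not help, because both methods measure the same colloid, and CFSE contributes to neither readout.

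I could therefore conclude nothing about the Tregs' distribution. They may well be in the spleen and liver, but this is a normal colloid scan. I would repeat it with technetium-99m pertechnetate, including mice given non-transduced cells. Meanwhile, flow cytometry for CFSE-positive CD4 cells in fresh spleen, liver, lung and lymph node suspensions could locate the cells independently.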